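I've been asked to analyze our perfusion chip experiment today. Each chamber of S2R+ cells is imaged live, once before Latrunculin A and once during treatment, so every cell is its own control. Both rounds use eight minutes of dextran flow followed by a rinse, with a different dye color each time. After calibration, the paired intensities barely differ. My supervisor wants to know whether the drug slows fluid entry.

Pairing won't separate entry from exit. These cells can dump around 40% of their dextran in five minutes, and latrunculin holds that back too. Eight minutes is long enough for the extra retention to cancel a twofold drop in entry.

I'll reprogram the valves for a one-minute pulse and image straight after a fast rinse. In other chambers I'll preload untreated cells, switch to dextran-free drug or vehicle, and follow the first five minutes of loss, checking for bleaching. I won't call this a null until I have both measurements.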